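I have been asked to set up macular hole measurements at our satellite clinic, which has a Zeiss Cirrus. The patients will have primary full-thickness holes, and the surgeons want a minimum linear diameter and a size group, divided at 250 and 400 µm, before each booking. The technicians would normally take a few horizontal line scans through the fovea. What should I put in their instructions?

My concern is that the scan pattern could decide the group. On the Spectralis, 19-line horizontal rasters read about 50 µm below radial scans on average, and about one primary hole in five changes group. That isn't established for the Cirrus, but a few horizontal lines could likewise miss a hole's center or long axis, and an extra scan costs little.

I'll therefore add a radial acquisition, with 24 sections if our software allows, or as close to that as it offers. The technician should center it on the hole by hand and repeat it if it is off center. The reader then finds the section where the hole is widest and measures the narrowest gap there, parallel to the pigment epithelium and avoiding any operculum.

I won't add 50 µm to our horizontal readings, because a fixed correction is unvalidated even on the Spectralis. Those readings can stay on file, labeled, for comparison with guidelines built on horizontal scans. The booking sheet will carry the radial diameter, its size group, the device and the scan mode.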